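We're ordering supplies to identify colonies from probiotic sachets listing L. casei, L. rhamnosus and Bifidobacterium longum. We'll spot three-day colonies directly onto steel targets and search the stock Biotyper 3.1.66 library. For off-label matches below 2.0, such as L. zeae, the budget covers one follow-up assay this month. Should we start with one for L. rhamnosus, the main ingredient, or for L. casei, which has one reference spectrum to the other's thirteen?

The case for your second option rests on treating the size of a reference collection as a measure of its coverage. But a collection can hold many examples of a class and still lack one resembling your sample. When neighbouring classes look much alike, the sample can then be awarded weakly to the wrong one.

In your sachets, the samples are commercial strains, and the neighbours are L. rhamnosus, L. casei and L. zeae. Missing strains, similar proteins and uneven smears may all contribute, though the cause is unproven. If you assume that the well-represented species looks after itself, you are likely to spend the budget on negative L. casei reactions and leave the colonies unnamed.

Buy the L. rhamnosus assay. The direction of the error is a particular fact about this setup: directly spotted probiotic isolates matching L. zeae at 1.7–2.0 are most likely L. rhamnosus, thirteen spectra notwithstanding. The evidence is slim, but enough for choosing a first test.

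Choose primers known not to amplify L. zeae or L. casei, and check them against both, plus L. paracasei, with L. rhamnosus as the positive control. Keep positives provisional until you can confirm them independently, for which 16S sequencing can provide support. Order L. casei and L. paracasei assays next month only if some isolates give amplifiable DNA but test negative for L. rhamnosus.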